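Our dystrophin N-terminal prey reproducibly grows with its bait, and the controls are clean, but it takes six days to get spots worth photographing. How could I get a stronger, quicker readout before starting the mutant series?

I would first relax the selection and standardise the inoculum, since neither needs new cloning. If you are scoring on -His/-Ade, move to -Leu/-Trp/-His with 0, 0.5, 1 and 2.5 mM 3-AT, and use the lowest concentration that keeps the empty-vector controls blank. Grow fresh transformants to mid-log phase in -Leu/-Trp, wash in water, adjust to an OD600 of 1 and spot 5 to 10 µl with three tenfold dilutions. Incubate at 30°C on fresh plates, bagged against drying. This may well bring you down to three or four days, though heavy spots can show background growth, so judge by the dilutions.

If it is still slow, look at the constructs. Check whether the pair also lags on -Leu/-Trp, which suggests toxicity, and blot both fusions. Low expression from older vectors such as pGAD424 or pGBT9 often improves in pGADT7 and pGBKT7, whereas a toxic fusion may do better at lower expression. With good expression and normal growth, swap bait and prey, because orientation can make a large difference, and recheck autoactivation.

Check the boundaries too. Compare the intact pair of calponin homology (CH) domains, roughly residues 1 to 246, with a somewhat longer fragment. In the related β-spectrins, the first helix of CH2 can suppress binding even with CH1 removed. Dystrophin may differ, but unless your partner or mutations need that stretch, try a prey starting just after this helix and running through the first spectrin repeat. Rank it on increasing 3-AT against a matched prey with the helix restored. Cutting into a fold can make it sticky, so check any gain with an unrelated bait and, ideally, a nonbinding bait mutant.

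For the mutants themselves, I would add a liquid beta-galactosidase assay, which gives numbers the day after you start cultures. Y187 is a good lacZ host in the GAL4 system, and CPRG or a luminescent substrate suits weak pairs better than ONPG. Use at least three independent transformants, normalise to cell density and confirm that wild type is well above background. If that window stays narrow, a split luciferase assay in mammalian cells is a good fallback.

Stop optimising once wild type is convenient to score, because a saturated readout hides partial defects. Include it on every plate, and blot every mutant that loses signal. Missense changes in dystrophin's N terminus often destabilise the protein, which can look just like a lost binding site.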